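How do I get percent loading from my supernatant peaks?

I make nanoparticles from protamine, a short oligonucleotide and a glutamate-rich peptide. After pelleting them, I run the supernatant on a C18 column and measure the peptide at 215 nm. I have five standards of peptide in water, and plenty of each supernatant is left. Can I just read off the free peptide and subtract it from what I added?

Calibrating with peptide in water is the usual choice, but it can understate loading. With little or no protamine present, some acidic peptide can stay in the HPLC and elute in the next run. Your standards then lose signal that your protamine-containing supernatants keep, so free peptide reads high. A stronger gradient may not cure this.

Put protamine in every vial instead. Mix 190 µL of each standard or particle-free supernatant with 10 µL of 1.5 mg/mL protamine, which adds 75 µg/mL. Always pellet first, because extra protamine could change binding. Make sure the mixtures stay clear and the two compounds separate on the column.

Calibrate with the pre-spike concentrations, then calculate loading (%) = 100 × (1 − supernatant concentration / total applied concentration).

That spike level rests on one peptide and one system, so test it. Inject your top standard with and without protamine, each followed by a protamine-only blank. The blank after the spiked standard should show negligible peptide. Peak area should also hold steady up to your highest expected total protamine. If either check fails, try more.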